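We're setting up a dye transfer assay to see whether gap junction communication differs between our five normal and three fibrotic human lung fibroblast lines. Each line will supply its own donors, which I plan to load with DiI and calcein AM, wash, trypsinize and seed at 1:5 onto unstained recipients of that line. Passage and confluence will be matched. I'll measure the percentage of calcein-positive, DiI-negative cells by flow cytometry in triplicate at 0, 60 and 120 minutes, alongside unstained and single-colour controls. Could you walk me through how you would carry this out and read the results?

Calcein AM enters cells freely, where esterases convert it to charged, fluorescent calcein, which is trapped by membranes but small enough to cross gap junctions. DiI stays in the donor's membranes. A calcein-positive, DiI-negative cell is therefore a recipient that has received dye through junctions, and your design measures this well.

Grow recipients to confluence. As starting conditions, label donors with about 5 µM DiI and 0.5–1 µM calcein AM for 20–30 minutes at 37°C. Wash three times, trypsinize briefly, neutralize, pellet and count. Add one donor per five recipients and incubate undisturbed, harvesting the zero-time wells immediately. At each time, trypsinize to single cells and keep them cold and dark until acquisition. Run normal and fibrotic lines together.

Compensate with your single-colour controls, gate live singlets, and set the calcein threshold using unstained cells from each line. Collect around 10,000 recipients per well, and check in the same files that donor calcein brightness is comparable. Parallel wells with roughly 100 µM carbenoxolone will define the junction-independent background.

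Expect almost no positive recipients at zero, followed by a rise at 60 and 120 minutes in coupled lines. Average the triplicates and compare five lines against three, showing each individually, since that sample size resolves only fairly large differences. Consistently lower fibrotic curves indicate reduced gap junction communication, higher curves indicate increased communication, and overlapping curves mean no difference was detected.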